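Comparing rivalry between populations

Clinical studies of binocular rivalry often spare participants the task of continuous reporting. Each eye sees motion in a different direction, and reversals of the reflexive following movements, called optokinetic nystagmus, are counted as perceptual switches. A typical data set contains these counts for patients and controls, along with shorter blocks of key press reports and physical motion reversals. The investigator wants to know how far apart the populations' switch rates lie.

The usual first move is to confirm a high correlation with reports and subtract the group means. This probably understates the difference, because even well-correlated detectors can overcount slow switchers and undercount fast ones. Instead, regress measured rate M on reference rate T to fit M = hT + f, checking against physical reversals. The slope estimates the fraction detected, and the intercept estimates the false alarm rate. Report (M − f)/h alongside raw rates, fitting groups separately if their errors differ. Evidence for this model is limited, so verify the correction on held-out observers.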